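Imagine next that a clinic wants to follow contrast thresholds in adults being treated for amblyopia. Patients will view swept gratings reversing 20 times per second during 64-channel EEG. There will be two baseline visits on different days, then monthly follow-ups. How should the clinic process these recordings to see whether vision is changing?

The habitual whole-head average may not serve them best. In healthy young adults, subtracting the mean of O1, O2, Oz, POz and Iz from each channel gives higher z-scores and more repeatable thresholds within a session, even though Oz is the peak.

Our clinic has patients and needs stability across days. So it should analyze both baseline visits under both references, examining z-scores, failed estimates and day-to-day agreement. Higher z-scores with equal or better agreement mean using the five electrodes throughout follow-up. Anything less means staying with the whole-head average.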